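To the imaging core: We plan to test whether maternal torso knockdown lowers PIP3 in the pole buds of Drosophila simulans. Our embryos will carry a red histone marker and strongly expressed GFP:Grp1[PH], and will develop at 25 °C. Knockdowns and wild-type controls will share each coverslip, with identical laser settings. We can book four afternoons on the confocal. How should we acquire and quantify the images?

Drift between sessions is the usual concern, but your shared coverslips take care of that. I would think harder about filling an embryo with a binding probe and then taking away its target. The probe is still there, and it may settle on weaker partners or outline folded membrane, so a pattern can outlast the signal it is meant to report.

In D. melanogaster, this sensor stays bright at both poles without Torso, and even appears to spread. It may bind other phosphoinositides when PIP3 is scarce, though that is untested. I suspect your species will behave similarly, in which case a pole-to-trunk measurement could overstate knockdown PIP3 and make Torso seem dispensable. A few whole-embryo views should show whether the poles stay bright.

For the measurement itself, compare individual buds over time. Glue the embryos posterior end down, and we will collect 20 µm stacks in 1 µm steps every 30 seconds with the 60× oil objective. Align the movies on cycle 10 metaphase, keeping the preceding 300 seconds. Divide each bud's mean membrane intensity by its mean cytoplasmic intensity, excluding the nucleus, and average within embryos. In melanogaster mutants, the decrease is detectable at metaphase but can be missed 150 seconds earlier. Your timing may differ, so use the first afternoon as a separate pilot to fix the frame you will test.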